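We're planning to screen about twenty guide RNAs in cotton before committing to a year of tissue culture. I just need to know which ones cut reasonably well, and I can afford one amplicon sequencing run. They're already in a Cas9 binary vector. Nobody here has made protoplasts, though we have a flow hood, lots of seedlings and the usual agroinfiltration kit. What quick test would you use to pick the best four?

I'd agroinfiltrate cotyledons with the vectors you already have and sequence the target sites. Learning cotton protoplasts would probably take longer than this whole screen.

Put all the vectors into Agrobacterium strain LBA4404. It can give much stronger transient expression in upland cotton than GV3101, which should help lift rare edits above sequencing noise.

Use seedlings about 10 days old, with fully opened cotyledons. Resuspend the bacteria at OD600 0.8 to 1.0 in 10 mM MES pH 5.6, 10 mM MgCl2 and 200 µM acetosyringone, and rest them for three hours. Lightly nick the underside and fill both cotyledons with a needleless syringe. Keep the plants dark overnight, then at about 25°C, and harvest after four to five days. For each guide, extract three replicate pools of three seedlings with a CTAB and PVP method.

Amplify 200 to 280 bp around each site with a proofreading polymerase and about 100 ng of template, barcode the samples, and aim for 50,000 reads each. Most cells won't receive the T-DNA, so expect editing of a few percent at best, and often below 1%. Include an empty vector control for every amplicon, plus a proven guide if you can borrow one. In CRISPResso2, count only indels at the cut site, since substitutions are mostly noise. If this is upland cotton, include variants that distinguish the A and D copies in your amplicons so you can score both.

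Before spending the run, check delivery with a GFP or intron-containing GUS reporter in the same strain and batch, and Sanger sequence the targets in your cultivar. Choose four guides that beat background in all three replicates, hit every copy you need and, for knockouts, cut early in the coding sequence. Treat differences under twofold as ties.

If delivery is poor, switch to hairy roots induced with Agrobacterium rhizogenes carrying the same vectors. They take a month or two, but editing in transformed roots is much easier to detect. Cutting PCR products with Cas9 in vitro will expose dead guides, but ranks the rest poorly.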